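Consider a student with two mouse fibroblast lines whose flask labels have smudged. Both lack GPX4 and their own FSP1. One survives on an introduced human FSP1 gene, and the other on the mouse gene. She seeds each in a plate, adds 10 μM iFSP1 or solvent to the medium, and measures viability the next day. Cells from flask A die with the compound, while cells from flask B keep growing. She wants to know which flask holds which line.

These viability readings arise because cells without GPX4 rely on FSP1 to hold lipid peroxidation in check. Block the FSP1 they carry and they die by ferroptosis. In cells, iFSP1 blocks the human protein and spares the mouse one, so the natural reading is that A is the human line.

When would that reasoning mislead us? It fails when we carry the label "human-specific" over to purified enzyme. In an NADH/resazurin assay, iFSP1 inhibits mouse FSP1 with an IC50 of roughly 13 μM, versus 0.33 μM for human, although those figures rest on limited evidence. A 30 μM dose would substantially inhibit both. There we would titrate each enzyme, distinguish them near 2 μM, and take our limits from the curves.

Our student, however, added the compound to living cells and measured survival. That is the setting in which the specificity holds, and 10 μM is a dose that rodent FSP1 is expected to withstand there. She can go ahead with the ordinary analysis.

First, she subtracts the medium-only background from every reading. Second, she divides each line's treated signal by its own solvent signal, so that differences in seeding and growth do not masquerade as sensitivity. Third, she checks that the solvent wells are healthy and that replicate wells agree. Fourth, she repeats the plate on a fresh passage, including wells with iFSP1 plus a ferroptosis inhibitor such as liproxstatin-1. Rescue in those wells shows that the death is ferroptosis and not general toxicity.

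With those routine controls in order, she labels A as the line expressing human FSP1 and B as the line expressing mouse FSP1. She has no reason to lower the dose or to expect partial killing of B on the strength of an IC50 measured with purified protein.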